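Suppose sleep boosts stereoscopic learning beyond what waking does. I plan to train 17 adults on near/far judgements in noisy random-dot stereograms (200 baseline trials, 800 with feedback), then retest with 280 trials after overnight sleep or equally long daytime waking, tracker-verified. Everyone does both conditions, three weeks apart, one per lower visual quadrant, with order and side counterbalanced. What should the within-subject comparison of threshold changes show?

Judging near from far in a noisy random-dot stereogram depends on pooling signals from disparity-tuned neurons while discounting the noise dots. Practice improves this, and much of the gain tends to be tied to the trained part of the visual field. A more general component, such as learning to fixate, fuse the images and use the response keys, is mostly acquired early. Training a different quadrant each time therefore gives each condition a largely fresh location in which to learn.

You might wonder whether three weeks is enough to prevent carryover. Perceptual learning can last for months, so some probably will survive. To create a false sleep advantage, though, it would have to favour the sleep condition systematically. Your two locations lie in opposite hemifields, each session is measured against its own baseline, and order is counterbalanced. Any transfer should mainly lower the second baseline and leave a little less room for improvement, which affects sleep and wake about equally across the group. With 17 people the orders split nine to eight, so a second-session effect leaks into the mean difference at only about one seventeenth of its size. Including order in the analysis takes care of that remainder.

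If sleep does boost this learning, you should see a larger threshold improvement across the night than across the waking day. Express each change relative to that session's pre-interval threshold, for example as a log ratio, and compare the two changes within each person. Thresholds should fall after sleep, while after waking they should fall less or stay about level. The paired difference should favour sleep on average in both order groups, although not in every individual. For scale, 17 participants give roughly 80% power if the mean advantage is about 0.7 standard deviations of those paired differences.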